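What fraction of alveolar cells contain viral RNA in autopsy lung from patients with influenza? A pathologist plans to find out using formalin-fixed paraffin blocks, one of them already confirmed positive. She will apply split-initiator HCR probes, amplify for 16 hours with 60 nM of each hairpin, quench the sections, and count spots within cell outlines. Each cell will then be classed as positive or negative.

The usual approach treats every spot as viral RNA, but overnight amplification at 60 nM can add nonspecific spots in paraffin tissue and push negative cells over the cutoff.

At hairpin concentration c, write the mean count as N(c) = T(c) + B(c) + P(c). Here T is true signal, B is probe-independent background including autofluorescence, and P is off-target signal that requires probes. One measurement cannot separate three terms.

An adjacent section without probes estimates B. Subtracting it from N leaves T + P. Uninfected lung, if available, estimates P through the difference between probed and unprobed sections. A section without hairpins shows how much of B is autofluorescence.

Subtracting averages cannot identify which individual cells were miscalled, so the aim is to make background small while preserving T. Dilution may achieve that, and 6 nM does specifically detect viral RNA in quenched paraffin lung. Yet a lower N alone could mean either less background or lost detection.

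She therefore needs four adjacent sections from the positive block, amplified overnight at 6 and 60 nM with and without probes, then quenched and imaged alike. She should choose 6 nM if the estimate of T holds and background falls or stays small.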